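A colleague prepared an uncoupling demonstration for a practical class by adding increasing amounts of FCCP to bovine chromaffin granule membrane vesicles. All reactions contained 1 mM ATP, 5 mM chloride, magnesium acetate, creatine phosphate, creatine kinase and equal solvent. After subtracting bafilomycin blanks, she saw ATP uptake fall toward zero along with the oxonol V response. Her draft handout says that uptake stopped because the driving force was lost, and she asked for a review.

Her interpretation is sound. Blaming the driving force misleads when added chloride, or reduced ATP, leaves these vesicles above their chloride optimum, where uptake fails despite a largely preserved potential. Here, regenerated ATP and chloride stayed at one well-matched pair of concentrations, and the potential signal really did disappear. FCCP carries protons across the membrane, which accounts for both observations. She needs no chloride retuning. She can express uptake and oxonol response as percentages of the solvent control, plot both against FCCP concentration, and keep her explanation.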